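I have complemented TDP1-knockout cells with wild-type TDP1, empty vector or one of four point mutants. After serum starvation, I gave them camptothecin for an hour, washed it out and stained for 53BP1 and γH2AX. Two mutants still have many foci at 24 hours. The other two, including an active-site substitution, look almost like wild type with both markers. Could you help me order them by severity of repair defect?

Your two mild mutants look repaired only by markers that share a signaling pathway. Both markers can fade while breaks persist, in one genotype but not another, so those mutants could be your worst. Rank by physical breaks.

1. Run neutral comets on all six lines, sampling untreated cells, washout and 24 hours of serum-free recovery, with matched vehicle controls. Score foci at the same dose and times.
2. Start at 25 µM camptothecin for one hour, adjusting for clear, unsaturated tails.
3. Embed, lyse and electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, at 0.5 V/cm for one hour. Tally apoptotic-looking comets separately.
4. In at least three independent experiments, calculate E(t), the treated minus vehicle mean tail moment. Rank by E(24), report E(24)/E(0), and leave indistinguishable lines tied.
5. Compare each mutant with empty vector, since inactive enzyme may obstruct backup repair.

Evidence for reversed rankings comes from one cell background, so check any disagreement in yours by counting fragments after premature chromosome condensation.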